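Fly researchers reasonably take falling DIAP1 protein and bantam microRNA activity to mean that their regulator, Yorkie, is less active. Excess TOR growth signalling, however, lowers both without detectably inhibiting Yorkie, possibly through a response that promotes cell death.

Likewise, a luciferase sensor for a DNA damage signal loses light at conventional peroxide doses, although that signal is present. Oxidation may be disrupting the light-producing reaction, making a sound sensor look broken. Both treatments may be reaching the indicator by a side route.

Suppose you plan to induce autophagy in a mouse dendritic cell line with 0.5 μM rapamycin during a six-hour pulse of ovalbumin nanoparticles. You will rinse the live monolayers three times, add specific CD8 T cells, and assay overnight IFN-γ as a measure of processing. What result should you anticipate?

This indicator is also open to side effects. IFN-γ stands where the fly markers and the light stood, so suppressed stimulation would resemble failed processing. In B-cell lines, washed-out rapamycin can lower responses even to processing-independent peptide, with viability, uptake and MHC-I apparently normal. The cause is unconfirmed. Plan for a decrease, and check whether your line shows one:

1. Titrate nanoparticles and minimal peptide to similar, subsaturating responses.
2. Run both with rapamycin and vehicle, and measure labelled-particle uptake.
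3. Compare their log drug-to-vehicle ratios, suspecting general suppression if they fall equally.
4. Count as processing only a particle-specific change beyond what uptake explains.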